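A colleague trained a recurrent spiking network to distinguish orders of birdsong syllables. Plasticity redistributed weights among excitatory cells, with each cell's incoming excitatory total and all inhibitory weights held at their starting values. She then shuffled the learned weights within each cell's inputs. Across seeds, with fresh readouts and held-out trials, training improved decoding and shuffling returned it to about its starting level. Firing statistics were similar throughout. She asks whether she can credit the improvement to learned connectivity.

Decoding in a spiking network depends on its firing regime, which is strongly influenced by the balance of excitation and inhibition. When plasticity strengthens inhibition, accuracy can rise for that reason alone. A shuffle may then mislead by stripping highly driven cells of inhibition fitted to them. Such cases call for an untrained random network rescaled to the final balance.

Here, however, every cell kept its excitatory total and its inhibition. Mean synaptic strengths never moved, so the rescaling factor, final balance divided by initial balance, is one. The extra control would simply be another initial network, which she already has. Her shuffle also preserves each cell's totals. The ordinary comparison is appropriate, and the review can follow its usual steps.

First, the initial, trained and shuffled networks should be evaluated with frozen weights and identical syllable inputs. Her methods should state this.

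Second, the shuffle should stay within a connection type. Hers exchanges only excitatory weights arriving at the same excitatory cell.

Third, activity should remain comparable, as judged by rates, interval variability, correlations and variance in the leading components. She found similar firing throughout, and shuffled accuracy did not sink below the starting level, so neither check suggests damage.

Fourth, each network needs its own readout, scored on trials excluded from fitting. She has done that.

Finally, she should calculate (trained − shuffled)/(trained − initial) from those accuracies and give an interval across seeds. Since shuffling removed about the whole improvement, this share will be near one.

Her reading stands. The trained network outperforms random networks with the same balance and similar dynamics, which supports a benefit from the learned arrangement of weights. She can write up that conclusion for this syllable task without building another control.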